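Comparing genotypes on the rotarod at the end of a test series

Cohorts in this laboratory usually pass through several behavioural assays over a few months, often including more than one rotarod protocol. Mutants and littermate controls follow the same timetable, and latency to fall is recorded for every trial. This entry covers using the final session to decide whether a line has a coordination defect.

The first instinct is to compare final latencies and, if they match, raise the speed or add mice. Neither excludes a defect, because a few earlier sessions may let mutants compensate fully, even when controls practised equally.

1. Record all previous motor trials and ages. Skill can transfer between protocols and may last months.
2. Above all, schedule the decisive test first, or keep naive littermates for later ages. Their performance owes nothing to earlier sessions.
3. If every mouse is experienced, add a hard, unfamiliar task, such as rapid reversals, where practice should help less. Repeat the familiar protocol alongside it to check for age-related decline.
4. View each trial and sex before pooling, because deficits can be fleeting.
5. Suspect compensation if only naive mice or new tasks show impairment. Normal results there support intact coordination.
6. Confirm by randomising littermates to training or none and estimating the genotype by training interaction at one age. Existing evidence is sparse, and new tasks also differ in difficulty.
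7. Report any unchecked null with its training history, stating that compensation cannot be excluded, so readers see its limits.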